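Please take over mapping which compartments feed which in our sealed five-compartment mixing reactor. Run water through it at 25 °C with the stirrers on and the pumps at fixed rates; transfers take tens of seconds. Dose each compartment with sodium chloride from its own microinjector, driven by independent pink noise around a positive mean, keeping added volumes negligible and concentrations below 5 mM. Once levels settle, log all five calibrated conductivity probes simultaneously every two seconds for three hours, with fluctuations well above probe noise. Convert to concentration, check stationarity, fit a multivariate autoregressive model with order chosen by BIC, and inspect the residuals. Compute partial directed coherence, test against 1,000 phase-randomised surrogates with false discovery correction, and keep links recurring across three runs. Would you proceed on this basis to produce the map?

Whether this recovers the plumbing depends mostly on how sampling compares with transfer. Taking thirty seconds as a rough transfer time, about seven percent of a compartment's contents moves in each two-second step. Salt crossing two links within one step could create a false shortcut, but that contribution is only about 0.2 percent. With 5,400 samples, coefficient uncertainty should be roughly half a percent to one and a half percent. Direct links should therefore stand out while shortcuts generally remain below detection, although very weak real flows could be missed.

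Salt accumulation would matter in a closed loop, but you are running water through the vessel, so a positive mean dose settles against washout. Three hours spans hundreds of transfer times. Below 5 mM, conductivity is nearly linear in concentration and density differences are trivial against stirring. Fixed temperature and negligible injection volumes keep the calibration and flows steady.

Pink noise looks more troublesome, because the model assumes white innovations. However, each injector is independent and feeds only one compartment. Whitening its input amounts to filtering that compartment's own equation, which adds lags to existing terms without introducing a compartment that was absent. BIC may select a longer model, and your residual and stationarity checks address any slow structure left over. The colouring can affect partial directed coherence magnitudes, but you are asking which links exist and in which direction.

Measurement noise or staggered readings could also manufacture links, but your fluctuations are well above probe noise and logging is simultaneous. Ordinary conductivity cells in stirred liquid should respond much faster than these transfers. Fixed pump rates remove the obvious shared disturbance, while the surrogates and recurrence requirement limit chance findings.

I would proceed as planned. I am fairly confident that the risk of false or reversed links is low under these conditions, and that the result will be a sound directed map of the appreciable flows between your five compartments.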